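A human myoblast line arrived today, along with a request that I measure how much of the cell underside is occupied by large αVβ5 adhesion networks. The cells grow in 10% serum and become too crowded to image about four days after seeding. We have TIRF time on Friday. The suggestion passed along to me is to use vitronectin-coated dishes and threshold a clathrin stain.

Mouse C2C12 cells need around ten days to build large networks on vitronectin, so my cultures might overgrow first. Fibrillar collagen I takes one to three days in C2C12, though that advantage is poorly quantified and may not transfer. I will polymerize a thin, neutralized collagen layer and score network-bearing cells against vitronectin at 24, 48 and 72 hours. Because clathrin misses most of a network, I will divide the interconnected area positive for both αVβ5 and stonin1 by the cell footprint, keeping plaque area as a separate measurement.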